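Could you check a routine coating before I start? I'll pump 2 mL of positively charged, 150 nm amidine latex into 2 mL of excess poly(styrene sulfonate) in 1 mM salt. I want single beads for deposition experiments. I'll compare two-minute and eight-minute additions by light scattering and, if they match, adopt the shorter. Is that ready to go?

Both schedules send fresh particles into a suspension whose earlier members have already flipped charge. Unlike charges can then pull particles together before the coating covers them. Your coated, negative beads may catch bare ones in both runs, leaving you with matching measurements and a supply of clusters.

This is probably why liposomes entering an oppositely charged polymer can aggregate equally at several slow rates. Whether latex does so needs checking. Add replicate runs lasting about eight seconds, plus a single rapid injection, into vigorously stirred polymer. If the suspicion is right, size and polydispersity should move closer to those of bare beads. Dismiss rate only if the fastest run gains nothing. If aggregates survive, both halve and double the polymer concentration, since sparse coverage encourages sticking but extra polymer doesn't guarantee improvement.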